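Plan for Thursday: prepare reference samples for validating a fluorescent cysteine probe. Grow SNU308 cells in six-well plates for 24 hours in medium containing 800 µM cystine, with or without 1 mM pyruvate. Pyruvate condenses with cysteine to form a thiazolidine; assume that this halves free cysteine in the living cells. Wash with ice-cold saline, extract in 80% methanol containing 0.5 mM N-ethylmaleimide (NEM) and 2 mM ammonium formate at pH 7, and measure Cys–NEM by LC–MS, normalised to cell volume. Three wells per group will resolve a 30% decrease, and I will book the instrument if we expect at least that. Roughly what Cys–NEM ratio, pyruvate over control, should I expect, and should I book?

We will be measuring the cysteine that NEM has captured by the time the extract is injected. That equals free cysteine in the living cell only if nothing supplies more during extraction. Taking the halving as given, we would get a ratio of 0.5 provided the thiazolidine stays closed, so we need to ask whether it will.

The condensation is reversible. The ring opens to an imine with a free thiol, and a ring made from a ketone such as pyruvate is comparatively labile. Extraction dilutes the pyruvate hundreds of times, suppressing re-formation, while NEM irreversibly removes any thiol that appears. Both pull the adduct back towards cysteine. Cold methanol will slow this, but it stops enzymes much better than it stops spontaneous chemistry, and our extract sits at pH 7 with no step to remove NEM before drying or queuing for injection.

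Could NEM run out first? Half a millilitre would supply 250 nmol, against perhaps tens of nanomoles of cellular thiol, so probably not. That excess also protects us against oxidation. The saline wash should deal with medium carryover, and normalising to cell volume covers any growth effect of pyruvate. None of these removes the contribution from adduct inside the cells.

Our signal is therefore likely to pool free and released cysteine. If control cells hold 100 units, and treated cells hold 50 free and 50 bound, full release gives 100 in each. Release of just 40% already brings the ratio to 0.7, our detection limit. Continued cystine uptake could make the bound pool larger still, pushing the ratio above one. Extra wells would not correct that bias, and the samples could make a working probe look wrong.

We should expect a ratio near 1, roughly 0.8 to 1.2, and should not book for this design. The risk is that NEM recovers cysteine from the thiazolidine and hides a real halving. Without a release rate for this solvent, I am only moderately sure of the number, but a measured decrease of 30% seems unlikely.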